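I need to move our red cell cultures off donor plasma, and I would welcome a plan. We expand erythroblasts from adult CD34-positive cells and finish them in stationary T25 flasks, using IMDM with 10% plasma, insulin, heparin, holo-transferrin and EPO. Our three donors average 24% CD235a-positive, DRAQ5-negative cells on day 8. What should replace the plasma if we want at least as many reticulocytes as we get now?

Your largest gain is likely to come from replacing the IMDM. Its nutrient and salt composition is unlike blood's, and it can hold back differentiation despite the plasma. Swapping only additives would carry that restriction forward. With human plasma-like medium (HPLM), expect half or more of the cells to enucleate by day 8, along with higher counts.

1. Seed each donor equally into IMDM and HPLM, both with 500 µg/mL holo-transferrin, 3 U/mL EPO and 2% human serum. Leave out insulin and heparin. This pair checks an advantage that has not been widely replicated.
2. Add an HPLM flask in which 10 µg/mL low-density lipoprotein replaces serum. Alternatively, use 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Serum mainly provides cholesterol, and viable counts drop within three days without it. Serum-free yields should be similar or slightly lower.
3. Renew the medium on days 3 and 6, and harvest on day 8.
4. Rank the flasks by viable cells × enucleated fraction ÷ cells seeded. Exclude free nuclei, which are under about 7 µm, and verify on cytospins.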